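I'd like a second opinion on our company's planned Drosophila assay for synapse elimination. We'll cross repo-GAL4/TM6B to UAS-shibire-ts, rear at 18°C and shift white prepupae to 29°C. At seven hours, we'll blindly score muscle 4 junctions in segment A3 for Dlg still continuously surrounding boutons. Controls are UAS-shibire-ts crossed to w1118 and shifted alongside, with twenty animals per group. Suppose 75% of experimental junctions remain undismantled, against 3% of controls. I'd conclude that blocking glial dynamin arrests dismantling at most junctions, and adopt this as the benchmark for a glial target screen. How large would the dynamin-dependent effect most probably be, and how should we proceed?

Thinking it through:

Half the progeny will inherit TM6B instead of the driver, but Tubby normally makes those easy to exclude, and including them would only dilute the effect. Blind scoring of one identified junction limits observer bias, and 75% against 3% is far beyond sampling noise with twenty animals per group. The controls also show that seven hours at 29°C allows dismantling, and that neither heat nor the undriven transgene prevents it.

Those controls, however, lack the entire repo-GAL4 chromosome. Your experimental animals gain mutant dynamin together with abundant glial GAL4, an insertion at the repo locus, and whatever variants that chromosome has accumulated over a balancer. GAL4 activity also rises with temperature, so the shift could intensify a driver effect just as it engages shibire. Normal development at 18°C wouldn't rule that out.

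Could the driver plausibly account for much of such a large difference? I think so, because you are making a yes or no call at one moment in a rapid process. If the driver slows glial function or early metamorphosis by just an hour or two, many junctions could retain continuous Dlg at seven hours and dismantle normally afterward. That would look like arrest, and because every screening cross would carry the same driver, inert constructs could look like hits.

I'd therefore treat the 72 percentage points as a likely ceiling. My expectation is that the dynamin-dependent part is substantially smaller, perhaps half or less, although that size is a guess and only the confounding is certain. Before adopting the benchmark, cross repo-GAL4/TM6B to the same w1118 stock and shift the non-Tubby progeny alongside both existing groups. Score a second set a few hours later to distinguish delay from arrest. Build the screen on whatever excess shibire produces over the driver alone.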